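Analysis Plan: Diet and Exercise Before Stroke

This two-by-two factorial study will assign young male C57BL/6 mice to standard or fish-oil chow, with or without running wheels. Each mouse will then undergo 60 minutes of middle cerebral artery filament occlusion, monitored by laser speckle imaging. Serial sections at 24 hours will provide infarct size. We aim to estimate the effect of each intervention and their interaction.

**Surgical requirements.** The common carotid will remain open in all four groups. Conventional closure threatens the posterior cerebral artery, which is carotid-dependent in roughly half of this strain. The resulting hippocampal and thalamic infarcts approximately double a lesion, and a chance cluster in one group could resemble an interaction.

Filaments will enter by the external carotid stump and carry a 1.5 mm coating to keep the posterior artery's origin clear. The pterygopalatine artery will be tied during occlusion only, because its collateral supply otherwise weakens ischemia.

**Quality control.** Failure to reduce cortical flow by over 80% will trigger inspection of the filament and tie. Cortical imaging cannot establish that deep structures are spared, so a blinded reader will assess posterior sections.

**Outcome.** Two-way analysis of variance will be applied to 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume.

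**Validation.** Experience with this surgery is inconsistent across laboratories. A pilot will check posterior sparing, variability and the flow threshold on our imager, and confirm filament fit at each group's body weight.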